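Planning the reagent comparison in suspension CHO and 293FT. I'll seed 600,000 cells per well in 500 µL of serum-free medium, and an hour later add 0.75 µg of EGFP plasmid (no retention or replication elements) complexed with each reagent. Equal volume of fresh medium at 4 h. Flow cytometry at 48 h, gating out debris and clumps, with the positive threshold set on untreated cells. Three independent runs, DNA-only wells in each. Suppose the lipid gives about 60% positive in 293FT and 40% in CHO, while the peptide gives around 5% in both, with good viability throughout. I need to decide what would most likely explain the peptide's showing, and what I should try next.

The lipid result tells me that the plasmid expresses, both lines can be transfected and the cytometry works. With good viability, the peptide's 5% points towards a delivery problem shared by both lines.

Could 48 hours be too early? EGFP normally appears within a day and peaks at around two to three days, while a non-replicating plasmid is diluted with each division. Closing the gap would need an eight- to twelvefold rise in positives just as that dilution sets in. A late reading might add a few points, but it wouldn't change the ranking.

Could the medium be responsible? Some suspension formulations contain polyanionic anti-clumping agents that disrupt cationic complexes. The lipid's success argues against severe interference, although peptide complexes could be more sensitive, so I'd check the formulation.

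My best explanation is that the peptide really delivers poorly, most likely because its complexes are taken up but remain trapped in endosomes. EGFP alone can't distinguish that from weak uptake or poor nuclear delivery. Next I'd run a small peptide-to-DNA charge ratio series, confirming complex formation by gel shift, with and without roughly 50–100 µM chloroquine for the first four hours, then washing it out. Alongside, I'd measure uptake of labelled plasmid after a heparin wash. Good uptake with chloroquine rescue would support trapping, and I'd then try an endosomolytic or stearylated peptide. Poor uptake would send me back to complex formation and the medium. I'd keep the 48-hour readout and use the lipid for routine work.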